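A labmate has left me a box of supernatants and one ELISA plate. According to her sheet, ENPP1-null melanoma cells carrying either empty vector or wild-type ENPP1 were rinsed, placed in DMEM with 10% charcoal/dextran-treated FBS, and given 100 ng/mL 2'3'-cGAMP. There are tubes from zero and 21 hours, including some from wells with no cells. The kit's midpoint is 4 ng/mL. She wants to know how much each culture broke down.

With one plate, I have to guess the concentrations well. I nearly decided to load the overnight tubes neat, reasoning that serum ENPP1 would have cleared them. But charcoal/dextran-treated means stripped, and such serum can be inactive against cGAMP even though the treatment is meant for small molecules. The empty-vector and no-cell tubes probably still hold close to 100 ng/mL, far too much to read undiluted.

Dividing 100 by 4 gives 1:25, which I will use for every tube. Only the wild-type overnight samples should be much depleted, so they get extra wells at 1:5 and 1:2.

For each condition, I will divide the 21-hour value by its zero-hour value. Dividing that recovery by the no-cell recovery and subtracting the result from one gives the cells' share of the loss.

I know of this behavior for only one commercial serum, so the no-cell tubes are my test of her lot. If those are stable but the empty-vector tubes are low, I will ask whether regular FBS survived the rinse.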